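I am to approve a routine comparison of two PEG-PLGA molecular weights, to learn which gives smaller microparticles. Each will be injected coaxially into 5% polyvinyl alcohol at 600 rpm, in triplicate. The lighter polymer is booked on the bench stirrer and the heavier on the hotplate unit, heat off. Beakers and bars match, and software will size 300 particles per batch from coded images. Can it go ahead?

The usual objection would be biased measuring, but coded images and automatic sizing answer that. What bothers me is that a piece of equipment stays constant within each group and changes between them. Anything it contributes will be common to a group's repeats, so it will move the mean without widening the error bar.

I remember this from cellular clocks. With a few weak cycles, different ways of timing the rhythm can give significant effects in opposite directions, probably because each carries a bias that all the replicates inherit.

My triplicates would inherit their stirrer. I could end up announcing a molecular weight effect that belongs to the motor or magnet, or missing a true one. I can't predict which.

I am tempted to argue that diameter scales roughly as 1/rpm, so only an absurd speed error could matter. But the dial doesn't measure delivered agitation, and two models set alike can yield mean diameters about a third apart, even though the reason isn't settled. So I won't approve it yet. I'll move all six batches to the bench stirrer, with one vessel, bar and needle. If the schedule demands both units, each polymer goes on both, and stirrer enters the analysis as a factor.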